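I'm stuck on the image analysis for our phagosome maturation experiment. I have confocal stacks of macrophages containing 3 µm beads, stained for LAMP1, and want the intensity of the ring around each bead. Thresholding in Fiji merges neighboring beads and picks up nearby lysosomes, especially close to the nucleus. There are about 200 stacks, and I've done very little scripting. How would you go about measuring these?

I'd find the beads first, then measure LAMP1 in a fixed band around each, so you never threshold LAMP1 itself.

Use bead fluorescence if you have it. Blur slightly, threshold, fill holes, run Watershed to split neighbors, then Analyze Particles at roughly 5 to 10 µm² and circularity above 0.7. For unlabeled beads, try the Hough Circle Transform plugin or Cellpose on transmitted light. Failing that, click the centers by hand, blinded to condition.

Measure each bead at its equatorial slice, because projections add lysosomes from above and below. For fluorescent beads at different heights, TrackMate's LoG detector set to 3 µm finds centers in 3D without scripting. Place a 2.6 µm circle on each center and use Edit, Selection, Make Band at about 0.6 µm to straddle the membrane.

Take the band's median, which largely ignores a few bright lysosomes, and subtract the median of nearby cytoplasm. Exclude uninternalized beads, and set one rule for dropping hopelessly crowded ones. Track exclusions by condition, since mature phagosomes tend to be perinuclear.

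Work through five varied stacks with the Macro Recorder open, add a loop over the ROI Manager, and run it through Process, Batch, Macro, saving overlays to check. Average per cell, then per experiment, for statistics.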